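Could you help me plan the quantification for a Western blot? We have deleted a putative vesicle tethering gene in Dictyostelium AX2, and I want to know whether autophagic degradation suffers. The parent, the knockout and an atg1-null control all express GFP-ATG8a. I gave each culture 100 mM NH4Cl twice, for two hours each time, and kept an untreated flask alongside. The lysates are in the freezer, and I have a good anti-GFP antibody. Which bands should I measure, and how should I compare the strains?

Score free GFP in the usual way. The choice of fragment needs extra thought with tandem RFP-GFP-ATG8a, which can lose ATG8a and leave its two fluorophores joined at about 54 kDa, with no detectable free GFP. Your reporter carries only GFP, so that joined product cannot form. GFP resists lysosomal digestion better than the attached ATG8a, and the fragment near 27 kDa is the right readout.

1. Calculate the sizes from your construct, including the linker. Expect the intact fusion a little above 40 kDa and free GFP near 27 kDa.

2. Load equal amounts of protein from all three strains on one gel, with treated and untreated samples side by side. NH4Cl slows lysosomal digestion so that the fragment accumulates, and the untreated lanes show how much difference it made.

3. Transfer, keep the 20–100 kDa region, and probe with anti-GFP. Choose an exposure at which neither band is saturated.

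4. Check the controls first. Free GFP should be clear in treated AX2 and much weaker or absent in the atg1-null cells. This establishes that the fragment depends on autophagy in your hands.

5. Measure both bands, subtract local background, and calculate for each lane:

   Fraction cleaved = free GFP / (free GFP + full-length GFP-ATG8a).

   Taking the ratio within a lane helps to allow for differences in loading and reporter expression.

6. Compare the treated knockout with treated AX2, and repeat with independently grown cultures. The fraction is an index for comparing identically treated strains and does not give an absolute degradation rate.

A consistently lower fraction in your knockout would support a defect in autophagic degradation. Some remaining free GFP is compatible with a partial defect, and the atg1-null lanes show what a severe block looks like on the same membrane.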